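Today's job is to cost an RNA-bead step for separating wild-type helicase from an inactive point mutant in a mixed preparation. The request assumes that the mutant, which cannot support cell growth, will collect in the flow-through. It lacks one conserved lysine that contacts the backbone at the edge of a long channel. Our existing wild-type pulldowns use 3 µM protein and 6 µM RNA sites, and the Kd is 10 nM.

Only one outer contact is missing, and the sites are at 600 times Kd. I should expect both proteins on the beads, whatever the growth phenotype.

For protein P and sites R, occupancy is [S − sqrt(S² − 4PR)]/(2P), with S = P + R + Kd. Even tenfold weaker binding leaves about 97% captured, so the separation will probably fail.

Precedents are few and labs disagree. Before ordering beads, I will run the mutant alone and compare its input, flow-through and eluate.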